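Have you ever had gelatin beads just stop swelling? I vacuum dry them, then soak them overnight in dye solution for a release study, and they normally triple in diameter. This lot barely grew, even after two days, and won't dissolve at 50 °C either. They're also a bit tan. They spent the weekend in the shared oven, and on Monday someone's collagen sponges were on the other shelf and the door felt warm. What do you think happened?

It sounds as though your beads were accidentally crosslinked by heat. Collagen sponges are routinely baked under vacuum at about 105 to 140 °C for a day or more, and someone probably ran that cycle with your beads inside. This dehydrothermal treatment forms covalent bonds between gelatin chains, which explains the poor swelling and insolubility, and the tan colour fits prolonged heating.

The only other cause I'd consider is aldehyde vapour, if those sponges had been fixed with glutaraldehyde, but the warm door makes heat much likelier.

Here's what I'd do:

1. Ask the sponges' owner for the temperature, duration and any fixative used, or check the oven's last program. That will probably settle it.
2. If nobody knows, put any beads from this lot that missed the oven in 50 °C water, alongside an earlier good lot. If both dissolve, the weekend is to blame. Failing that, dry a small fresh batch elsewhere and check that it triples.
3. Remake the beads for the release study. The crosslinks won't reverse with more soaking, and they change both dye uptake and release, so this lot won't be comparable with the others.
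4. Dry the new lot in a room temperature vacuum desiccator, away from fixatives. If you have to use the shared oven, book it and tape a "no heat" note with your name over the controls.
5. Before loading dye, swell a pinch overnight, measure about 20 beads, and then warm them to 50 °C. It's a cheap check on every lot.

Keep any unsoaked tan beads, labelled with the cycle if you can find it out. They could be a useful highly crosslinked comparison, and if you ever need beads that hold together at 37 °C, a shorter, deliberate bake is a good reagent-free way to make them.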